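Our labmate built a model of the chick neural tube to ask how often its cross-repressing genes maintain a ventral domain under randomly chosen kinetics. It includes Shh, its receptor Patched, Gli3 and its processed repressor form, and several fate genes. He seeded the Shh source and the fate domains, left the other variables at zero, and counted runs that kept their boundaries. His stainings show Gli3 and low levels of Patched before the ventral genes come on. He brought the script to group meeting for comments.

Start Patched and the Gli3 species at their own steady state, recalculated for every parameter set. The tissue already has these regulators, whereas the script makes them accumulate from nothing. During that delay, ventral genes can escape repression in the wrong cells, and cross-repression can preserve the error. The score then mixes inability to hold a boundary with failure to survive an artificial start.

1. Use the stainings to list the species present at the starting stage, and confirm that the Gli3 repressor form belongs on that list.
2. Isolate their equations in one cell, with Shh and the later ventral inputs at zero.
3. For each parameter set, set those derivatives to zero and solve with a root finder. Try several guesses to check uniqueness. An integration endpoint is unreliable if the subnetwork oscillates, and a solution from one set will be out of balance in another.
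4. Assign the solution to all cells that express these regulators, keeping zeros where the data show them to be off.
5. Seed the Shh source and fate domains as before. Do not equilibrate anything truly absent or any gene whose induction is being tested.
6. Run the old and new starts on the same sets, and report both success fractions.

As a check, compare each regulator's steady level in the intended pattern with its half-maximal constant. A repressor should exceed that constant where it must keep a target off, and stay below it where the target must be on. If many sets meet these conditions yet fail in simulation, suspect the starting state. Jittering the zeros will not expose the problem, because the repressor is still almost absent.

Such transients can cut success severalfold, but only the paired runs will give the size for this model. The write-up should also say that steady state approximates early expression and that starting nearer the target makes the task easier.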